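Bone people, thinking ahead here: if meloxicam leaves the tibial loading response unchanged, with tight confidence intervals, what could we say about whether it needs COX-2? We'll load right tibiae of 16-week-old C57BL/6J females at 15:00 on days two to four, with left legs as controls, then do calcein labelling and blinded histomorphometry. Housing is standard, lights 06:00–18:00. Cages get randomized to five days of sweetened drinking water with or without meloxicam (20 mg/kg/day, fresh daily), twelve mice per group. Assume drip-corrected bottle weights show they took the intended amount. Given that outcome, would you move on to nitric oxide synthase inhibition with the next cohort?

The meloxicam starts in the bottle, and fresh daily solution limits degradation. It is poorly soluble, but a suitable formulation handles that, and I'll take the corrected weights as showing that the intended amount was swallowed. Both groups get sweetener, so that is balanced. Oral absorption is good, and 20 mg/kg/day is generous, so the daily total doesn't trouble me.

But it enters the mouse only when she drinks, and mice drink mostly in the dark. With lights on at 06:00, the last substantial intake could be nine hours before loading. From the gut the drug reaches plasma, where most is bound to albumin, and then the liver clears it. In mice the half-life is a few hours at most, much shorter than in people. Several half-lives could therefore pass by 15:00, and starting a day early builds little reserve. Sweetener may encourage some daytime sipping, but daily bottle weights cannot tell me that.

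What remains must inhibit COX-2 in the tibia when it matters. Prostaglandin release begins within minutes of loading, and COX-2 induction follows over the next hours. Much of that early signalling would fall near the daily trough, before drinking resumes at 18:00. The high dose might leave enough drug, but there is a real risk that all three bouts escape inhibition.

Calcein then records the bone formed over subsequent days. Contralateral controls and blinding make that measurement trustworthy, yet tight intervals would look the same whether COX-2 was dispensable or simply active at the crucial time. I could say only that this drinking-water regimen did not alter the response.

So I wouldn't move to nitric oxide synthase on that outcome. Since the experiment is still ahead, I'd give meloxicam or vehicle by injection about an hour before each bout, and confirm in a few satellite mice that PGE2 in loaded tibiae is suppressed over the following hours. If it isn't, I'd adjust dosing before running the cohort. If it is, and bone formation is still unchanged, I'd move on.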